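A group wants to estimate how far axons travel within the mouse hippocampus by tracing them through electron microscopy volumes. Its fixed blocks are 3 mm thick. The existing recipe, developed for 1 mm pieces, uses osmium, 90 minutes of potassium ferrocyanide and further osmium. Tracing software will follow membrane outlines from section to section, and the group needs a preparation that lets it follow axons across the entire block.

The customary calculation multiplies every incubation by the squared thickness ratio, turning 90 minutes into 13.5 hours. Its flaw is that it considers only when a reagent reaches the centre and ignores what happens meanwhile at the surface.

Diffusion distance grows roughly as the square root of time, giving t₂ = t₁(x₂/x₁)² for time t and depth x. Since buffered 2% OsO4 needs about 22 hours for a 4 mm punch at room temperature, 3 mm needs about 12.4 hours.

Now let ferrocyanide arrive at depth x after a delay a(x). In a bath lasting T, local exposure is T − a(x), or zero before arrival. The surface always receives the longest treatment. Because ferrocyanide can extract osmium and eventually disintegrate tissue, the surface sets an upper bound on T, while the core sets a lower bound. Violating either obscures membranes and makes traced axons falsely short.

Diffusion does not predict the upper bound, and laboratories disagree about it. Indeed, 17–22 hours at room temperature, with osmium afterwards, can serve 2 mm brain well. T must therefore come from a fitting validated protocol, followed completely, or from measurement.

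1. Establish that osmium has penetrated fully, so that a faint core can be interpreted.
2. Vary only T, trying perhaps 1.5, 6, 12, 18 and 24 hours in buffered 2.5% ferrocyanide at room temperature. Leave subsequent osmium and other steps unchanged.
3. Where possible, radiograph a block held still in a sealed vial of the solution once a minute. Map absorption over depth and time after correcting for illumination and bath background.
4. Monitor height, since 2% linear shrinkage alone multiplies density by 1/0.98³, or about 1.06.
5. Judge membranes at edge and core by electron microscopy. Reject durations producing pale borders, perivascular clearing or crumbling, and select the smallest remaining T with a traceable centre.

If none qualifies, restrict tracing to well-stained tissue or test another chemistry. Separate 2.5% ferricyanide appears to avoid washout, but its contrast benefit remains uncertain.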